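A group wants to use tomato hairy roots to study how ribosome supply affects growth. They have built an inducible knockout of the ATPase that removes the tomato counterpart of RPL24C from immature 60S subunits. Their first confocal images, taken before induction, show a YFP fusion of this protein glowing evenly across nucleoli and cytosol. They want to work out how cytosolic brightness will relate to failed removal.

Cytosolic intensity equals background plus free signal plus particle-bound signal. After background subtraction, any change is therefore Δfree + Δbound. With a bright baseline, losses can outweigh the bound gain: Arabidopsis RPL24C-YFP dims when release fails, unlike its yeast and human counterparts. With a baseline near zero, there is little to lose, so retention appears as a gain.

Therefore, tag a normally nucleolar factor released downstream, preferably tomato's NOG1-1 counterpart, with N-terminal YFP. Verify its dark cytosol, since this extrapolates from Arabidopsis. Score cytosolic gain after induction, and confirm retention by mass spectrometry of cytosolic 60S fractions.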